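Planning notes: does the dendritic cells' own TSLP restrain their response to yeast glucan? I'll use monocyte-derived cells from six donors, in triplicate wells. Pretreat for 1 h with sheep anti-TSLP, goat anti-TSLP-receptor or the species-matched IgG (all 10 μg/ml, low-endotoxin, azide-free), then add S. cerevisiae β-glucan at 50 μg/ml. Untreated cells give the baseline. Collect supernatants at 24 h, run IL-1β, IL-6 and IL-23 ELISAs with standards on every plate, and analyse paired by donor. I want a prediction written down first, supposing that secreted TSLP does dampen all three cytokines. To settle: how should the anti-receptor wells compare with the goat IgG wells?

If secreted TSLP is a brake, blocking its receptor should release it, so I need to ask what else separates these wells from the goat IgG wells. Donor, glucan, antibody species and concentration are matched, and azide and endotoxin are dealt with.

What doesn't quite cancel is binding. The specific antibody sits on the cell, where it could cluster the receptor or engage neighbouring Fc receptors, while control IgG mostly stays in solution. Could that decide the result? Receptor agonism would imitate TSLP and shrink the rise, but it would have to replace most of the blocked signal, which is unlikely for a blocking reagent. Fc signalling could inflate the rise, but the TSLP receptor is sparse and 50 μg/ml glucan is already a strong stimulus, so I expect a small contribution. My anti-TSLP arm also checks this, because it removes the same signal without coating the receptor. Antibody wells without glucan would reveal outright activation, though not synergy.

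I also wonder whether the block will last, since activation can increase receptor expression. But the antibody stays in, at roughly 70 nM, which should greatly exceed both the receptor and the secreted TSLP. Incomplete blockade would reduce the effect without reversing it.

My written prediction is that anti-receptor wells will contain more IL-1β, IL-6 and IL-23 at 24 hours than the same donor's goat IgG wells. Anti-TSLP should give a similar rise over sheep IgG, with untreated cells near baseline. The fold increase will vary by donor and cytokine, and I can't specify it in advance.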